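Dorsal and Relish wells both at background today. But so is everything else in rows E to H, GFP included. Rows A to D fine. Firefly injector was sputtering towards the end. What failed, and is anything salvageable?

The firefly injector most likely ran dry, drew air or clogged around row E. Since GFP failed too, Dorsal and Relish wells in those rows are uninterpretable.

1. Check Renilla in E to H. Normal values support failed firefly delivery, though missing reagent can distort Renilla too.
2. Keep A to D if they have their own controls, checking for declining signal late in row D.
3. If lysate remains, reassay it in a fresh plate with a few A to D samples for comparison. Freeze it if that won't be today.
4. If Stop & Glo hasn't gone in, add firefly reagent by hand and read promptly. Otherwise firefly is quenched, so without spare lysate, repeat those conditions.

Before reading again, flush and reprime the injector, check its dispensed volume and load extra reagent.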